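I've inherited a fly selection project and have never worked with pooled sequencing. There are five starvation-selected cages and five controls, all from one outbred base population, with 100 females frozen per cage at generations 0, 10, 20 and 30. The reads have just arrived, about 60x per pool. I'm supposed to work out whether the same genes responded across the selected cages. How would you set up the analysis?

I'd test for consistent allele frequency changes in selected cages relative to controls, treating cages as the replicates, and then map those regions to genes.

1. Trim with fastp, align with BWA-MEM, remove duplicates and require mapping and base qualities of 20.
2. Extract allele counts with grenedalf or PoPoolation2. Mask repeats and 5 bp around indels, and keep SNPs with depth between about 20x and twice the median, and starting minor allele frequency above 5%.
3. Run a PCA to catch swaps. Generation 0 pools should cluster tightly.
4. Estimate each cage's effective population size with poolSeq, using 200 chromosomes per pool, including for the X.
5. Run the drift-adjusted CMH test in ACER separately for each treatment, at 5% FDR. Ordinary CMH overstates significance. Confirm that responses differ from controls with a quasibinomial model of start and end counts, testing treatment by generation.
6. Merge linked hits into regions, using haplovalidate or windows. Measure parallelism by finding regions in four selected cages and checking whether the fifth moves the same way more than controls do, rotating through all five.

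Avoid simply overlapping per-cage gene lists, because sampling error reaches about seven percentage points per frequency and hides shared responses. After 30 generations, regions will often span many genes, so report those as candidates, and check whether broad peaks coincide with inversions.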